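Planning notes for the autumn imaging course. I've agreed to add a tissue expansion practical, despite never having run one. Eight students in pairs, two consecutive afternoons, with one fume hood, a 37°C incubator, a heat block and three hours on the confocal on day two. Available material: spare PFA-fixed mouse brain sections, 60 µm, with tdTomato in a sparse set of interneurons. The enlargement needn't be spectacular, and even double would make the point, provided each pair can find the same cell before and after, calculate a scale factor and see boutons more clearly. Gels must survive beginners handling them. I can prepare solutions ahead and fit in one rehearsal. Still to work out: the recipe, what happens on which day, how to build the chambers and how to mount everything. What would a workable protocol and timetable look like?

I'll use a high-acrylamide, low-acrylate gel and expand in pure water. That gives about twofold enlargement without digestion or heating in SDS, which saves a step and spares the tdTomato.

1. Beforehand, I'll freeze aliquots of monomer: 2.7 M acrylamide, 0.2 M sodium acrylate and 0.02% bisacrylamide in PBS.

2. With no confocal on day one, I'll take the before images myself, including a map and bouton stacks. Each pair gets two small, asymmetrically trimmed pieces, anchored that morning for one hour in 0.033 mg/mL Acryloyl-X in PBS at room temperature.

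3. On day one at 13:00, gloved students take turns in the hood adding 0.002% 4-hydroxy-TEMPO, 0.2% TEMED and lastly 0.2% APS to cold monomer. Sections shake on ice for 30 minutes while pairs build chambers from a slide and two No. 1.5 coverslip spacers.

4. By 14:00, they flatten sections between the spacers, add gel solution and lower a Parafilm-wrapped lid. Gels set in a humid box for one hour at 37°C.

5. At 15:00, they trim the gels and start three one-hour washes in pure water. I'll do the last change and leave them in it overnight, dark at 4°C.

6. On day two at 13:00, students lift the gels on a coverslip, blot and mount them tissue side down in polylysine-coated glass-bottom dishes. They secure a coverslip on top with four dabs of silicone grease, then add water.

7. From 14:00 to 17:00, each pair gets 40 minutes on the confocal, finding their cell at 10× and boutons with a 40× water objective. The scale factor is the mean after-to-before ratio of three distances between cell bodies.

Results with unsoftened tissue in water vary between labs and recipes, so in rehearsal I'll check cracking and distortion as well as handling, brightness and working distance. If the signal is weak, I'll stain with anti-RFP and an Alexa Fluor 568 secondary before anchoring. I'll keep the rehearsal gels and their maps as spares.

As a fallback, I'll also rehearse a standard gel: overnight anchoring at 0.1 mg/mL, then 8.6% sodium acrylate, 2.5% acrylamide, 0.15% bisacrylamide and 2 M NaCl in PBS, set for two hours with 0.01% 4-hydroxy-TEMPO and the same TEMED and APS. It needs overnight digestion at room temperature with 8 U/mL proteinase K in 50 mM Tris at pH 8, 1 mM EDTA, 0.5% Triton X-100 and 1 M NaCl. Three 15 minute PBS washes give about twofold expansion, or water roughly fourfold.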